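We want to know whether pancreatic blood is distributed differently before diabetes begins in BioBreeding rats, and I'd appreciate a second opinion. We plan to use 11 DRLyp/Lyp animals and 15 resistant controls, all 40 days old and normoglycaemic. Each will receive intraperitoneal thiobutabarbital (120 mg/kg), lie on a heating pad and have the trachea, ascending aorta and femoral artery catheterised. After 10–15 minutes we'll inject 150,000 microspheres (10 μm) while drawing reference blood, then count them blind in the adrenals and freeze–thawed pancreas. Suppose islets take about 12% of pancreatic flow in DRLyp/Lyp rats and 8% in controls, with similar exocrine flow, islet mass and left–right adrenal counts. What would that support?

I'll follow the spheres from the aorta, where poor mixing could send them unevenly downstream. Matching adrenal counts argue against that, and islets and exocrine tissue share the same feeding arteries, so streaming is unlikely to favour islets in just one group.

Next they have to lodge. At 10 μm they should mostly stop in the first capillary bed they meet, though some could slip through islets into exocrine tissue. To create this difference alone, control islets would have to lose about a third of their spheres while DRLyp/Lyp islets lost almost none. That seems unlikely with spheres wider than the capillaries.

Then they have to be assigned and counted. Freeze–thawing makes islets distinguishable while leaving spheres in place, and similar islet mass argues against simply having more islet tissue to find. If roughly 1% of the dose reaches the pancreas, I'd expect 1,500 spheres there and around 120–180 in islets. That gives a counting error of roughly 8–9% per rat, small against this effect across 26 animals. Errors in the reference withdrawal would affect absolute flows but cancel from the islet fraction.

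I'd take the result as support for preferentially increased islet perfusion in DRLyp/Lyp rats before hyperglycaemia. With exocrine flow unchanged, moving from 8% to 12% implies about 1.6 times the islet flow, and a similar rise per unit of islet mass. That conclusion applies to anaesthetised 40-day-old animals and leaves open whether the extra flow contributes to diabetes or accompanies early disease.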